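A membrane chemist would assume that saline merely balances osmotic pressure. Yet citrate-coated gold particles make lipid vesicles leak in saline and hardly at all in low salt, possibly because salt stiffens the membrane or clumps the particles.

Likewise, the reducing agent TCEP is added to protect proteins, but millimolar amounts can silence a succinate transporter. It probably occupies the site meant for the much scarcer substrate. In both cases, an abundant supporting ingredient shapes the result.

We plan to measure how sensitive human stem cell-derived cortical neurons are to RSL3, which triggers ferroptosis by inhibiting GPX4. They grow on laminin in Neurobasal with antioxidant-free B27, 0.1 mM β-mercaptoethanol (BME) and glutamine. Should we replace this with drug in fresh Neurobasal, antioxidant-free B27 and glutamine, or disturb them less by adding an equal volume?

One additive vastly outnumbers a nanomolar drug, so even weak side reactions could matter.

| Assay | Additive | Misreading |
|---|---|---|
| Leakage | Salt | Particles alone do damage |
| Uptake | TCEP | The protein is dead |
| Survival | BME | The neurons are resistant |

The analogy gives no direction. That comes from mouse motor neurons, which BME can protect against RSL3 despite antioxidant-free B27, even though the drug acts downstream of cysteine supply. Results vary between labs, so in cortical neurons this is a suspicion to test.

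Replace the medium, since topping up only halves the BME. Confirm that vehicle-treated cells tolerate its removal, compare 24-hour RSL3 curves with and without it, and choose doses from the BME-free curve.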